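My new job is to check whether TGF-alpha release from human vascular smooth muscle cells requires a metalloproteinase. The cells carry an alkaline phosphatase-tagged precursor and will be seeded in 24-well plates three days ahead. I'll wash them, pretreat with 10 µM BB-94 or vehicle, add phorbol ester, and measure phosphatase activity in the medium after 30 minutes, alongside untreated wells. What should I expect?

I'm relying on one compound to reveal an enzyme's involvement, which can mislead if the process carries on despite the drug. These very cells give me pause, since their FAS shedding can largely withstand BB-94 while depending on ADAM17.

That unexplained mismatch, though, concerns unstimulated release accumulating over days. My three days are only growth time, and the wash removes whatever has built up. I'm measuring a half-hour, phorbol-driven burst from a classic ADAM17 substrate, where this inhibitor works well.

I expect phorbol to raise the signal sharply and BB-94 to remove most of the rise. That would answer the question as asked, with no need for stable knockdown. I'll keep the drug present during stimulation, subtract the untreated baseline and compare with vehicle.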